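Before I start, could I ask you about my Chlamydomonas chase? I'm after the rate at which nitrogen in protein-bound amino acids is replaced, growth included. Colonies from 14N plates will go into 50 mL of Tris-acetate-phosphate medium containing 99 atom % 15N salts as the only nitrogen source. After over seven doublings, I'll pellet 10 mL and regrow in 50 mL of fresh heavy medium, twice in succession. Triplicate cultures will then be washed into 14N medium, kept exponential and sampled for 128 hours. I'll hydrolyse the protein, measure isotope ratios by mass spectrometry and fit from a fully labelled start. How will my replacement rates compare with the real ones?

The fit assumes a fully labelled start, so the first quantity to estimate is the surviving 14N. Seven doublings reduce the inoculum's share to 1/128, or about 0.8%. Each transfer of 10 mL into 50 mL allows roughly fivefold regrowth, and two bring that share to about 0.03%. The salts' own 1% of 14N is therefore the larger contribution, and Tris is not a meaningful nitrogen source. Cells should start near 99% 15N. A shortfall of ten percent or so would matter, but one percent barely affects the fitted rate.

Recycling is the next consideration. Amino acids released from old protein can be reused with their 15N intact, which would make a protein degradation rate look too slow. Here, however, the target is replacement of nitrogen, and a reused atom has not been replaced. Free amino acid pools hold roughly a few percent as much nitrogen as protein does, so flushing them adds only a short lag against a doubling time of many hours.

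Finally, the signal can run out before sampling ends. With a rough doubling time of 8 to 12 hours, growth alone gives 0.06 to 0.09 per hour, and 128 hours spans 11 to 16 doublings. Excess label falls to the size of the 0.37% natural background after about eight doublings, so the last samples mainly define the plateau. Keeping cultures exponential requires repeated dilution, which also replenishes ammonium and removes any small carryover from the wash.

The fitted rates should closely match the real nitrogen replacement rates, lying near or somewhat above the specific growth rate. Most of the information will come from the first two days, and the curve should decay to natural abundance rather than zero. With acid hydrolysis, glutamine and asparagine lose their amide nitrogen and are reported together with glutamate and aspartate, while tryptophan is largely lost.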